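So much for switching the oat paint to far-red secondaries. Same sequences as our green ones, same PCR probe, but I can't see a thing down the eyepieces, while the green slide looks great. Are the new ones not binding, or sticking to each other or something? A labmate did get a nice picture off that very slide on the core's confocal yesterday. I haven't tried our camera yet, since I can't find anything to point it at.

Your secondaries are almost certainly fine. Far-red dyes such as Cy5 and Alexa Fluor 647 emit at around 670 nm, where our eyes are so insensitive that even a bright FISH signal is usually invisible through the eyepieces. Your labmate's picture of that same slide shows that the probe and secondaries are binding, so there is nothing to remake.

Find and focus on your chromosomes using DAPI, or phase contrast if there is no counterstain. Then send the light to the camera, switch to the far-red channel and take a picture without trying to see the signal first. Start at about 500 ms and adjust between 100 ms and two seconds, with the display contrast on automatic, since a good image can look black when unscaled. The best focus may differ slightly from DAPI, so fine tune on screen or take a short z stack. Close the shutter between pictures, because hunting by eye only bleaches the dye.

If the camera shows nothing, check the microscope. You need a Cy5 filter set, with excitation around 620 to 650 nm and emission around 660 to 720 nm, and a TRITC or Texas Red cube won't do. The light source must cover that range too, as some LED units lack a red line and mercury lamps are fairly weak there. Use a monochrome camera if possible, since colour cameras often have an infrared blocking filter that cuts much of the signal. Keep yesterday's slide cold and dark as your positive control, and ask your labmate which area they imaged.

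If your microscope isn't equipped for far-red, use the confocal for these slides. For routine scoring by eye, stay with green or order the same secondary with Cy3 or ATTO 550, and save far-red for an extra colour that you only need to photograph.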